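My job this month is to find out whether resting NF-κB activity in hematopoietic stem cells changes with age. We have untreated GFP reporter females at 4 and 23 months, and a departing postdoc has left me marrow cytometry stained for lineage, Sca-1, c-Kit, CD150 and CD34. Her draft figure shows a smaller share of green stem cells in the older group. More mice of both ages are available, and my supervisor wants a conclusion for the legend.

I cannot write "signaling declines" yet. Weak chronic activity could miss detection, and strongly activated old HSCs could differentiate out of my gate. With few positives, the fraction is roughly detectable activation rate / (GFP loss rate + excess exit rate), so it can shrink while signaling rises.

My conclusion has to rest on endogenous readouts in fresh cells. I will measure phospho-p65 (Ser536) in pooled lineage-negative Sca-1+ c-Kit+ (LSK) cells, plus Il6 mRNA and surface IL-6R and TLR4 in HSCs.

Then I can interpret the reporter. I will compare HSCs with CD34+ LSK progenitors in each mouse, since a shortfall confined to old HSCs would fit selective exit. To check for silencing, I will culture LSK cells for eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. For fate, I will plate 500 GFP+ or GFP− HSCs from each age in methylcellulose and replate 5,000 cells on day twelve.

Higher endogenous readouts, intact induction and a larger GFP+ replating deficit with age would support loss of activated HSCs, although proof needs fate tracing. "Declines" goes in the legend only if the endogenous readouts fall too.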